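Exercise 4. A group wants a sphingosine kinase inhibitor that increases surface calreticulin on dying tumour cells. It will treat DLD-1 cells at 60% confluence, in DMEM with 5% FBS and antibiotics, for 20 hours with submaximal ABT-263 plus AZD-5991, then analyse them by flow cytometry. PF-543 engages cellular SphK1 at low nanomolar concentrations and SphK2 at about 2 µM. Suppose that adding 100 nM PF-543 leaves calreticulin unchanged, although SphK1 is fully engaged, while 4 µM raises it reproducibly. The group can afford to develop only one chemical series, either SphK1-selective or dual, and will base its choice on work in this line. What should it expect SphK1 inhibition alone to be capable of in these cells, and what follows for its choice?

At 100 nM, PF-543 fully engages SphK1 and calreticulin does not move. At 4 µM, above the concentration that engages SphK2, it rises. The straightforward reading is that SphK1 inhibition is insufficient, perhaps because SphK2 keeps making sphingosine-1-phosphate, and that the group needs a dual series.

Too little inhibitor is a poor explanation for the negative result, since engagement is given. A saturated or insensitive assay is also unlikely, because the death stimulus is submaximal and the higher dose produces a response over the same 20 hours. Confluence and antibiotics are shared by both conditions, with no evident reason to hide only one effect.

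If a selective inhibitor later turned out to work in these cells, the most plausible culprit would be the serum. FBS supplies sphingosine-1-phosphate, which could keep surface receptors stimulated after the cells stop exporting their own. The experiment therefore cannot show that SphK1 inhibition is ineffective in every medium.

That limit bears directly on the decision, because the only evidence against a selective series was collected while the cells were being supplied with the enzyme's product. External sphingosine-1-phosphate can also enter cells, so the concern holds whether the relevant pool is inside or outside. A response at 4 µM in the same serum could simply mean that a broader disturbance overrides that supply.

Whether serum really hides the effect cannot be worked out from the two doses. It is a risk, and testing it costs a few plates, whereas a mistaken choice costs the whole chemistry budget.

The group should expect that SphK1 inhibition alone may well raise calreticulin once external lipid is scarce, and should leave the isoform unassigned for now. I would titrate PF-543 in ordinary and delipidated FBS, comparing each with its own submaximal stimulus alone, and let the 100 nM result decide. A rise in delipidated serum supports a selective series, and a continued null keeps the case for a dual one. Because delipidation removes many lipids, I would include a sphingosine-1-phosphate add-back before naming the cause. I am confident that choosing the dual series today would be premature, although masking remains unproven.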